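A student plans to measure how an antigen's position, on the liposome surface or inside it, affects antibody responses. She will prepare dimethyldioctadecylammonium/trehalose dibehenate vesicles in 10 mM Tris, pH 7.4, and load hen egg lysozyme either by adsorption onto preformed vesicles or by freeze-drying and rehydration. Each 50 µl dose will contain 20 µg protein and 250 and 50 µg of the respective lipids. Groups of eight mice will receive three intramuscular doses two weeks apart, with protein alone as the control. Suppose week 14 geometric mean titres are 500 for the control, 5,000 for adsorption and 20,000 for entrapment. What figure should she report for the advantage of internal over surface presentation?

The titres tell her how much anti-lysozyme antibody each preparation induced. They respond to antigen position, but also to how much antigen stays with the adjuvant at the injection site and reaches the same antigen-presenting cells. Dividing 20,000 by 5,000 isolates position only if both preparations carry similar amounts on or in their vesicles.

That is doubtful with this protein. Adsorption to DDA/TDB is largely electrostatic and works well for acidic antigens. Lysozyme has an isoelectric point near 11 and a net charge of about +8 at pH 7.4, while the vesicles are also strongly positive. In 10 mM Tris there is little salt to screen the repulsion. Some hydrophobic binding is possible, but I would expect most of the lysozyme to remain free and drain away quickly after injection. Freeze-drying and rehydration can trap protein physically despite its charge, although that loading may also be incomplete.

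Now suppose position made no difference at all. Protein alone would give a low titre, free protein mixed with an inflammatory adjuvant would give a higher one, and protein retained in the adjuvant depot would give the highest. That is exactly her pattern, so the tenfold gain over the control does not demonstrate adsorption. The difference in retention could plausibly account for the whole fourfold gap. Freeze-drying may also change vesicle size and lamellarity, though I would rank that second.

She should report no figure for internal versus surface presentation. She can say that the rehydrated formulation gave fourfold higher titres than lysozyme mixed with preformed vesicles. Before immunising, she should pellet both preparations, measure free and associated protein, and check location by protease accessibility. To test position, she needs an acidic antigen such as ovalbumin, or lysozyme tethered to the surface, with matched associated doses and comparable vesicles.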